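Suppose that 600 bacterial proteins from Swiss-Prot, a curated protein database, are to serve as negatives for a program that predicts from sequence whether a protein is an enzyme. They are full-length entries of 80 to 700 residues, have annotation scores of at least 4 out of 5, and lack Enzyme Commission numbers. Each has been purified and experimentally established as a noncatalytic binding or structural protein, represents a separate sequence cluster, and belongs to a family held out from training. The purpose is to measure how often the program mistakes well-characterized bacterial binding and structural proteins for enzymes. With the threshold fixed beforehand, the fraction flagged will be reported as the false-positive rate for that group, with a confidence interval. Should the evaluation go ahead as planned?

Could any of these negatives really be enzymes? A missing Enzyme Commission number would be weak evidence alone, because it can also reflect incomplete annotation, and a correct prediction would then be scored as an error. Here, though, every protein has been purified and experimentally established as a noncatalytic binding or structural protein. An undiscovered activity remains conceivable, but each such case would move the rate by only one in 600, or about 0.17 percentage points.

Do the filters select for anything besides quality? High annotation scores favor heavily studied proteins, and the length window excludes tiny peptides and giant surface proteins. That would matter if the result were meant to describe every nonenzyme in a genome. But the claim concerns well-characterized bacterial binding and structural proteins, and the rate is being reported for the group as defined. Using full-length entries also prevents fragments from serving as artificially easy negatives.

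Might the program recognize relatives that it has already seen? Whole families are held out from training, so memorizing close homologs won't help it. Some negatives may still share a distant fold or a ligand pocket with enzymes, but being fooled by that resemblance is exactly the mistake being measured. Because the threshold is fixed beforehand, it cannot be tuned to flatter the result either.

Are 600 proteins enough, and do they count as separate observations? Each represents a different sequence cluster, so near duplicates aren't inflating the sample. If 5 percent were flagged, the standard error would be the square root of 0.05 times 0.95 divided by 600, about 0.9 percentage points. That gives a 95 percent interval of roughly two points either way, widening to four at worst. The absence of true enzymes is harmless, since a false-positive rate is calculated entirely from negatives.

I am confident that this design measures what it is intended to measure, with useful precision. The evaluation should go ahead as planned.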